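A marker earns its reputation in a limited survey. In other tissues or stages it may select additional populations, whose contributions are then assigned to the intended one.

Antibody against Ly6G is used to remove mouse neutrophils. In allergically inflamed lungs, however, many eosinophils carry Ly6G too. They can also disappear, probably by direct depletion, and neutrophils get the credit for whatever changes.

Several genes used to detect a bacterial bile acid pathway appear in stool from short bowel patients even when its products are nearly absent. Other bacteria probably supply similar genes, so agreement among these markers adds little.

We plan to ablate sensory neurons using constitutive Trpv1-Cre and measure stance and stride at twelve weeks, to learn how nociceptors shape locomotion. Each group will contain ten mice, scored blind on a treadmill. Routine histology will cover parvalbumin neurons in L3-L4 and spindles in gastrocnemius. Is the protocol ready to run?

Not yet examined is whether the driver selects only the cells being credited. Trpv1 corresponds to Ly6G, and the equivalents of the eosinophils are proprioceptors that express it before birth. Their loss would inflate the apparent role of nociceptors. As with the stool genes, two agreeing checks can share one weakness: both of ours mainly sample the limb.

Proprioceptors differ molecularly by muscle target, and those marked by Trpv1-Cre supply back muscles and contact the median motor column. Normal limb results therefore cannot establish sparing. How many die must be measured, so add these steps, with littermate controls.

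1. Count parvalbumin/Runx3 neurons separately in T6-T9 and L3-L4.
2. Stain erector spinae and gastrocnemius for VGLUT1 and neurofilament, and report absolute numbers of innervated spindles and tendon organs.
3. Stain cord for VGLUT1 and ChAT, and count boutons separately in the median and lateral motor columns.
4. If back measures fall, do not attribute stance changes solely to nociceptors.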